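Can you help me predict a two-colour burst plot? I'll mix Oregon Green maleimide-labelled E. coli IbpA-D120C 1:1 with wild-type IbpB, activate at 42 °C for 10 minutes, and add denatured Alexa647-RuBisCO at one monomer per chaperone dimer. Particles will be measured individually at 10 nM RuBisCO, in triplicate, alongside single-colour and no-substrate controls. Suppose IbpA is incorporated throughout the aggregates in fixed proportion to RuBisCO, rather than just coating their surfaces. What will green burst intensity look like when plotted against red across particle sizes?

Each burst reports the number of dyes in a particle, scaled by its path through the focus. Red intensity tracks RuBisCO content, so if IbpA is incorporated in fixed proportion, doubling red should double green. A coat on a compact particle would instead grow with surface area, making green rise roughly as red to the two-thirds power. With well-overlapped detection volumes, an off-centre passage dims both colours together and moves a point along the proportional line.

The main thing that could bend this relationship is interaction between dyes. Oregon Green can transfer energy to nearby Alexa647, and crowded dyes can self-quench, so the green loss could be substantial. However, these effects act over only a few nanometres. At fixed composition and packing, a dye has much the same neighbours in a medium particle as in a large one, so the loss changes the slope while preserving linearity. To mimic a coat, relative green brightness would have to fall by more than half for every tenfold increase in mass. Some drift is possible among the smallest particles, where most dyes are near the surface, but it should level off with size.

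Free IbpA/IbpB oligomers could also contribute green bursts. These should lie along the green axis, and your no-substrate control will indicate their brightness. Provided bursts are well separated, chance overlaps should mainly disturb the dim end of the plot.

I would expect coincident bursts to form a straight diagonal band heading through the origin after background and bleed-through correction, with greater relative scatter among dim events. On log-log axes, its slope should be close to one, compared with about two-thirds for a coat on compact particles. The green-to-red ratio should stay roughly constant across sizes, although its value would need brightness and energy-transfer corrections before you read it as IbpA per RuBisCO.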